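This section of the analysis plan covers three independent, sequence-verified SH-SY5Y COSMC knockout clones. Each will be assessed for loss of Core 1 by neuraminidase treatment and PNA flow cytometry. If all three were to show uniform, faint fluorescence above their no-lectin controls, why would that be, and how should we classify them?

Faint PNA staining persists in SH-SY5Y after COSMC loss, and most likely reflects a small amount of Core 1. In HEK293 it is maintained by COSMC2, once considered a pseudogene. The same dependence is probable but unconfirmed in SH-SY5Y.

No clone will be classified as Core 1-free from its genotype. We will stain a verified SH-SY5Y C1GALT1 knockout in parallel and retain clones that match it. Brighter clones will be recorded as having residual Core 1, cause undetermined, and replaced with the C1GALT1 knockout.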